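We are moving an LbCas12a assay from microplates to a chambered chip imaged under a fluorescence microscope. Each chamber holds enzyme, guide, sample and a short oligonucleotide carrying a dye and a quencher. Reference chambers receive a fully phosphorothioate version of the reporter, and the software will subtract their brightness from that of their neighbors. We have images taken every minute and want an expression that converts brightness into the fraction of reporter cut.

Start with where the light comes from. A chamber holds N reporters, each giving brightness a when intact and b when cut. With optical background B and cleaved fraction x, its signal is

F = B + Na(1 − x) + Nbx.

Without target, F0 = B + Na. After complete digestion, Fmax = B + Nb. Subtracting and dividing gives

x = (F − F0)/(Fmax − F0).

Now suppose a fraction r of the reference is also cut. If the labels behave alike, subtracting that chamber leaves N(b − a)(x − r). The planned correction therefore works only when r is zero.

Activated LbCas12a still cuts reporters made entirely of phosphorothioate or 2′-O-methyl nucleotides, although less readily than plain DNA. Your reference will brighten in positive samples, and the software will subtract real activity. Of these two chemistries and locked nucleic acid (LNA), only LNA at every position gives complete protection. Partial LNA slows cutting or steers it to particular sites, so r still grows.

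Build and verify the reference as follows.

1. Order a fully LNA reporter with matching labels.
2. Combine 50 nM LbCas12a, 50 nM guide and 20 nM target at 37 °C.
3. Image the LNA, phosphorothioate and DNA reporters separately at 200 nM, with and without target, for longer than the assay.
4. Calculate x using each reporter's own F0, taking Fmax from equimolar, fully digested DNA reporter at the same exposure. LNA should stay within noise of zero while DNA rises strongly.
5. Repeat in tubes with 500 nM reporter. Stop timed aliquots at 65 °C for 10 minutes and run a 20 percent polyacrylamide, 8 M urea gel. Require a persistent full-length band without shorter products.

The evidence covers only a few short strands, and laboratories report mixed results, so let these checks decide what goes on your chip.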